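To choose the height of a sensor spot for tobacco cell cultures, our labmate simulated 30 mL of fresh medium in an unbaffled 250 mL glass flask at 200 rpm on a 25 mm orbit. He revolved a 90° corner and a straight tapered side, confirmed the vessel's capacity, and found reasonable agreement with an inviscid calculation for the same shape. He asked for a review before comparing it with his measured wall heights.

Simulated contact lines respond far more strongly to a break in wall slope than its tiny offset suggests. His 90° corner leaves one, so the crest and tail could be over a centimetre low, with an artificial shoulder. Neither check would reveal it, because capacity hardly changes and both calculations share the shape. He should lengthen the arc by the taper's angle from vertical, attach the side tangentially and rerun. Wetting adjustments offer little by comparison. The penalty at his speed is not established, so he should overlay both versions on his measurements before placing the spot.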